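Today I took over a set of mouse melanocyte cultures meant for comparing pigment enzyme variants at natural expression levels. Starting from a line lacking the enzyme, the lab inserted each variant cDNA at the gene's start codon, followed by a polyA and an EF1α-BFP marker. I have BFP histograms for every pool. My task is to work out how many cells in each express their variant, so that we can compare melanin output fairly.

A marker with its own promoter says nothing certain about the neighbouring cDNA. EF1α might suppress the native promoter across the polyA, leaving blue cells without enzyme and making good variants look dead. Support for this is slim and comes from elsewhere, so I will stain the wild-type cDNA pool first, alongside unedited and normal melanocytes. Its background-corrected enzyme-positive fraction divided by its blue fraction should approach one. If integration is correct but enzyme is missing, I will remake the donors as stop-free cDNA-P2A-BFP without EF1α, putting both proteins on one transcript, and stain again.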